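A process often performs best at moderate intensity, because pushing further can strengthen whatever competes with it.

In yeast, nicking DNA on both sides of a repeated gene can add copies. Yet two strong nicks can add fewer than a strong nick paired with a weaker one, possibly because simultaneous breaks obstruct the repair that builds repeats.

In blood testing, moderate centrifugation clears platelets that inflate readings of the lipid sphingosine 1-phosphate. Longer, harder spins raise the reading slightly again, perhaps by squeezing it from red cells. Both cases have a best setting short of the maximum.

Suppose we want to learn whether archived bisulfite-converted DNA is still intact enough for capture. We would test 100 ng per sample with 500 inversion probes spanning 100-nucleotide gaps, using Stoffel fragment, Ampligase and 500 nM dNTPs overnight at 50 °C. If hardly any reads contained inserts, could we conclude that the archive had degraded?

Match the parts, remembering that they share only a pattern.

| Case | Push | Possible interference |
|---|---|---|
| Yeast | Two strong nicks | Failed repair |
| Plasma | Hard spin | Red cell leakage |
| Capture | Plentiful dNTP | Empty or chimeric circles |

The conclusion would not follow. Intact DNA could give the same result, and a sound archive might be discarded. Unlike the small plasma bias, this loss can be nearly total.

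In this capture, raising dNTP can reduce inserts, so polymerase Km is a poor guide. The explanation is untested, and other labs' results are mixed. Check with freshly converted DNA at 5, 50 and 500 nM, filling for 16 hours near 50 °C and treating 5–50 nM as the starting range. Choose a condition with a high insert fraction and the widest target coverage. Then run the archive beside that fresh control, which may itself cover only about half of an unbalanced panel.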